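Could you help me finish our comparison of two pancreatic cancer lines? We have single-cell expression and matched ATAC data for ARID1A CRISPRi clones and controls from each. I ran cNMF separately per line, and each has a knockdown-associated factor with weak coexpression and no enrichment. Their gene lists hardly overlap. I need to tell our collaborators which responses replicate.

Matching gene lists could wrongly dismiss a shared response, because both lines may become more variable through different genes. Within each line, build null factors by shuffling every gene across cells and refitting at the same rank. Ask whether the candidate's top 5% of cells are unusually dissimilar, and whether its clone-level usage correlates unusually strongly with within-clone spread in PCA space. Repeat with matched depth and within the knockdown arm. Then check whether usage rises with ATAC peak entropy. If everything agrees in both lines, report that transcriptional variability replicates, and describe those cells as heterogeneous.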